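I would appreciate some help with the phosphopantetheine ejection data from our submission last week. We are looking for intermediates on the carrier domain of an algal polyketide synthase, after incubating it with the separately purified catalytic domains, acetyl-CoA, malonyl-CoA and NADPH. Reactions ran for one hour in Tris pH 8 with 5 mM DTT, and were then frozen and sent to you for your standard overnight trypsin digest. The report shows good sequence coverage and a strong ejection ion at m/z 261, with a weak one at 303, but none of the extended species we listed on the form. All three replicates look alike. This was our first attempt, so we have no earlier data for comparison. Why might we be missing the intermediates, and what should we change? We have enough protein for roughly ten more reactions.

Most likely, the intermediates were lost before measurement. DTT strips acyl groups from the carrier, and overnight digestion at pH 8 encourages further thioester cleavage. Strong 261 shows that the phosphopantetheine arm is present but empty, while weak 303 fits a little surviving acetyl. Alternatively, extension may never have occurred.

I would use four reactions to distinguish these:

1. Exchange the proteins into phosphate at pH 7 with 0.5 mM TCEP.
2. Run a complete reaction, one without NADPH, one without malonyl-CoA and one without the ketosynthase.
3. Sample at 2, 15 and 60 minutes, quench with 1% formic acid and freeze.
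4. Request intact-protein LC-MS with ejection. If digestion is necessary, ask us for 15 to 30 minutes near pH 7, without reduction or alkylation.

Also reserve an unquenched portion of the complete reaction for our standard digest. If intermediates disappear only there, the workup is responsible.

Without NADPH, look for acetoacetyl at m/z 345. Take care with 347, since malonyl (347.127) and hydroxybutyryl (347.164) need high resolution to distinguish.

If you see loading without extension, use the remaining protein to check ketosynthase priming and try more ketosynthase or another starter. If your synthase is iterative, also try E. coli holo-ACP, a naturally free-standing carrier that may support extension when an excised one does not. If the carrier stays empty, check acyltransferase activity and analyse an organic extract for released products.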